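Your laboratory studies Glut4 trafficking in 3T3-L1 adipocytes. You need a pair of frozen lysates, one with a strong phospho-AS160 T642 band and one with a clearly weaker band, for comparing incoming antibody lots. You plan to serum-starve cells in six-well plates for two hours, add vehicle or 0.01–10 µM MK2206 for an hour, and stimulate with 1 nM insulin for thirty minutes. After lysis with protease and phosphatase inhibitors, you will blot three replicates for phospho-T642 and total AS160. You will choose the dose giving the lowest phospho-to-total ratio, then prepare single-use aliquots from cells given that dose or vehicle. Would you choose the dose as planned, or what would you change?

The required product is two lysates with a dependable difference in phosphate at T642, so the test is whether that difference is created and then survives to the blot. Two hours without serum lowers basal phosphorylation. An hour with MK2206 allows allosteric inhibition of Akt before stimulation, and 1 nM insulin for thirty minutes should give a strong band in differentiated, vehicle-treated adipocytes.

A small amount of active Akt can sustain considerable AS160 phosphorylation, so T642 may respond less readily than Akt itself. However, the series extends to 10 µM and measures T642 directly, which accommodates that lag. The lowest ratio may well fall at the highest dose, where off-target effects are more plausible. Those would matter for a claim about Glut4 trafficking, but they do not change the epitope an antibody lot must recognise.

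At lysis, phosphate could be lost to phosphatases and protein to proteases, and the inhibitors address both. Any AS160 discarded with the fat layer or pellet should be similar between conditions. Substantial cell loss is unlikely in ninety minutes, and the total AS160 blot would expose a band weakened by missing protein. Near background, neighbouring doses may swap rank through noise, but either would supply the required contrast. Even a very faint band serves as the low reference.

The final preparation repeats the same treatment, whose reproducibility the three replicates will already have indicated. Single-use aliquots then avoid repeated thawing, and every incoming lot encounters the same pair of samples, so later variation between cultures never enters the comparison.

Choose the dose as planned, taking the lowest phospho-to-total ratio, and freeze single-use aliquots from that condition and vehicle. This is very likely to give a suitable pair without any change.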